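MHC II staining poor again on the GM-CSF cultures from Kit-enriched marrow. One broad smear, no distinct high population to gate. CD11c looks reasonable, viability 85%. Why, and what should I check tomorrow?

My best bet is that the cultures are still immature. GM-CSF gives a mix of macrophages and DCs with a continuum of MHC II, and Kit-enriched progenitors take longer than whole marrow to produce a high population.

Tomorrow, stain fresh spleen alongside the culture with the same mix, including Fc block and an MHC II FMO. Also give one well 100 ng/mL LPS overnight, starting tonight if possible. In order of likelihood:

- If spleen B cells are bright and LPS produces a high population, the cells are immature. Try days 8 to 10, feeding with 20 ng/mL GM-CSF every two to three days. Kit-enriched marrow contains many granulocyte-monocyte progenitors, whose DCs tend to peak after the second week. Your mixture may peak sooner, so keep spare wells and count DCs on days 14, 17 and 21 too.
- If spleen looks good but LPS does little, macrophages may dominate. Plot MHC II against CD11b within CD11c+ cells and add CD115. DCs are MHC II high, CD11b intermediate and CD115 low. Keep the loose clusters when feeding, and try fresh GM-CSF, another serum lot or 10 ng/mL IL-4.
- If spleen separates poorly, suspect the antibody. Titrate a fresh vial of M5/114.15.2 from about 1:200 to 1:1,600, as too much also causes smearing.
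- If the FMO is broad too, autofluorescence is contributing. Move MHC II to APC or another red-excited dye.

If the smear persists, use the LPS well to position the high gate and confirm with CD86.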